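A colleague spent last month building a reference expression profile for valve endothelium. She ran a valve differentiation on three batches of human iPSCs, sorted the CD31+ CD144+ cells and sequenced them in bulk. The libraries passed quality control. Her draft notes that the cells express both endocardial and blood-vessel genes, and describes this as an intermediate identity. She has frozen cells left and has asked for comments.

Endocardial and vascular cells both carry CD31 and CD144, and valve protocols generate both. Averaging two such populations can produce an apparently intermediate profile that belongs to neither.

She should recover the frozen cells and split the viable CD144+ singlets into LEPR+ CLDN5− endocardial cells and CLDN5+ vascular cells, with fluorescence-minus-one controls defining the borders. The antibodies must bind outside the cell, and a live vascular sample must stain for CLDN5 before she trusts any negative. NPR3 cannot replace LEPR, as it is missing from the very valve cells she hopes to describe.

If qPCR then places TMEM108 and ADGRG6 mainly in the first fraction, and PREX2 and A2M mainly in the second, mixing is the likely explanation. She should rebuild the reference from the first and sequence the second as its comparator. That check also tests the sort, whose reliability beyond a single line and protocol is unknown. Her new reference will describe fetal-like, endocardial-enriched cells, and calling it valve-specific would require benchmarking against primary valve cells.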